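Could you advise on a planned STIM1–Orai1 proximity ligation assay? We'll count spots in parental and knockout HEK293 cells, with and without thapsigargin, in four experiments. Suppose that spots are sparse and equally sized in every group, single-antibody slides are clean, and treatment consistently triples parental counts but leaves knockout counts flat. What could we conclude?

A flat count of things that cluster makes me pause, because newcomers can join an existing object without adding to the tally. STIM1–Orai1 spots can enlarge instead of multiplying after store depletion, possibly through merging. Labs differ on this, so the readout has to be judged against your own controls.

Your design already makes that check. Recruitment hidden in this way would leave bigger spots, whereas yours would be sparse and constant in size, even in the knockout. Your parental cells would also show that counting captures the response.

Those are the conditions in which counting is appropriate. Keep spots per cell as the readout, compare the treatment effect between lines across the four experiments, and conclude that the knockout impairs the rise in STIM1–Orai1 proximity.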